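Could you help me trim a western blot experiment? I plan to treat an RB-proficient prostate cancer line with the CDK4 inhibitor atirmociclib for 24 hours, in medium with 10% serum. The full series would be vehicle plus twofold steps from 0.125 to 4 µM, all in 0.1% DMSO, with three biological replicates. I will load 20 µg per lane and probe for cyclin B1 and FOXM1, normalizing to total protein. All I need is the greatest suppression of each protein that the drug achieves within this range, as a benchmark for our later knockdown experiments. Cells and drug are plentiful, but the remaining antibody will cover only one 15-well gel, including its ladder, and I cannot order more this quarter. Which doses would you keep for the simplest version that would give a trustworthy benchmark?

Your ladder leaves 14 lanes, while the full series needs 7 × 3 = 21. The tempting cut is to vehicle and 4 µM alone, which works only if the highest dose suppresses both proteins most.

There is good reason to think it might. Inhibiting CDK4 keeps RB active and lowers expression of both proteins as cells collect in G1. Serum-driven CDK6 or CDK2 activity could limit that response, but should give a plateau rather than a reversal. Incomplete protein turnover at 24 hours would likewise limit the depth without changing the best dose.

A reversal is harder to exclude at the top of the range. Both proteins are abundant in S and G2, so their loss depends partly on cells finishing the current cycle. If micromolar drug also slows those phases through other targets, cells could be held with plenty of cyclin B1 and FOXM1. That is only a risk, but RB proficiency does not rule it out, and a single dose would conceal it with no antibody left for a repeat. Solvent cannot explain such a difference, since your DMSO is matched.

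Running every dose in duplicate would fit, but you need the depth of suppression more than its exact position, and picking the lowest of six noisy means would exaggerate it. Fourfold spacing should catch a broad trough while preserving triplicates.

I would keep vehicle, 0.25, 1 and 4 µM, each in triplicate, using 4 × 3 = 12 lanes. For each protein, report the lowest mean relative to vehicle, or the plateau if doses are indistinguishable. I expect strong suppression by 1 to 4 µM and am fairly confident this will capture nearly the maximum, though less sure which dose will win. Use the two spare lanes for 5 and 1.25 µg of vehicle lysate to check that faint bands remain quantitative.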